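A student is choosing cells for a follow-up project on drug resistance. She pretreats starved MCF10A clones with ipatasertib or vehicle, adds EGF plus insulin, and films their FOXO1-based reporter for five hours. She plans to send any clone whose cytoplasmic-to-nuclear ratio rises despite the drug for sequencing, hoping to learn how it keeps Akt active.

**Does a rise at 25 minutes justify sequencing?**

No. The reporter is not Akt-specific here until about an hour after stimulation, so even fully inhibited clones can rise temporarily.

**How should she select candidates?**

She should subtract each cell's prestimulus median ratio from its median over 90-300 minutes. Sensitive clones settle low under the drug, whereas candidates remain elevated.

**How can she validate that interval?**

In parental cells, she should test ipatasertib and MK2206 separately. Throughout the interval, each drug's median change from baseline, divided by vehicle's, should stay near zero.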